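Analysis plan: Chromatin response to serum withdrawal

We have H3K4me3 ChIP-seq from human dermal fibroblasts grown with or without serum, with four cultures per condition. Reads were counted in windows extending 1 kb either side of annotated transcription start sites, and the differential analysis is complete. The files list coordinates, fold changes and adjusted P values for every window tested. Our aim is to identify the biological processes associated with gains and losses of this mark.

Every tested interval is centered on a transcription start site, and this settles how intervals will be matched to genes.

Matching by proximity becomes unreliable when many intervals lie over 5 kb from a start site, where enhancers may act across intervening genes. Such data benefit from pooled contact and correlation links, provided that unlinked intervals still go to their nearest gene. The enhancers are also best left at their original size. Our windows include no distal intervals, so those links would alter nothing. We will use conventional nearest-gene annotation as follows.

1. We will annotate with the same genome build and gene release that defined the windows. Each window will take the gene at its central start site.
2. We will select windows with an adjusted P value below 0.05 and separate gains from losses, because the two may reflect different processes.
3. We will define the background as genes with at least one tested window. Genes removed for low counts could not have been selected and will be excluded.
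4. For each direction, we will score a gene as changed if any of its windows was selected.
5. For each GO biological process with 15 to 2,000 genes, we will fit a logistic regression of changed status on term membership and the logarithm of total tested length. The length term allows for the extra chances given to genes with several promoters.
6. We will apply the Benjamini-Hochberg correction and report enriched terms at FDR < 0.05, together with their odds ratios and contributing genes.

No enhancer catalog or looping experiment is required. Our conclusions will concern changes in promoter H3K4me3, and any claim that transcription also changed will await expression measurements.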